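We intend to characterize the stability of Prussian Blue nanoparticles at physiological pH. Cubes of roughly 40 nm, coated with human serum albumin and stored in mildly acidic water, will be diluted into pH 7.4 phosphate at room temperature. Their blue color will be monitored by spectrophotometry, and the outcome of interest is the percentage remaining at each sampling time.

Baseline. Each replicate will serve as its own reference. Its absorbance at 690 nm, taken in the assay buffer immediately after mixing, will define 100%.

Calculation. Percent remaining will equal 100 × A(buffer, time t) / A(buffer, time zero). We will keep the pH constant, since drift alone alters the signal.

Rationale. Transferring these particles to pH 7.4 phosphate moves their maximum from about 710 to 685 nm and reduces it by around a fifth in seconds. This step arises from a reversible acid-base equilibrium, whereas decomposition proceeds over hours. Normalizing to a dilution in water would merge the two and inflate the apparent damage. No fixed correction will be substituted for the measured baseline.

Supporting measurement. Whether the step reverses fully after phosphate is unsettled. A freshly buffered aliquot will therefore be acidified to the pH of a matched water dilution, avoiding the region near pH 5 where the particles aggregate. After correction for volume, any unrecovered absorbance will be listed separately as possible early loss.

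Reporting. The primary outcome will be the percentage of absorbance retained since mixing.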